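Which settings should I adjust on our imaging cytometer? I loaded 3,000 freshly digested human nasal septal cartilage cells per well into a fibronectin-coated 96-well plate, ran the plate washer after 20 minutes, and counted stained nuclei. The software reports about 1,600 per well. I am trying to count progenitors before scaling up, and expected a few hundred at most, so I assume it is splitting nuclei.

Inspect the images, but your count is plausible. Roughly half of fresh septal cells can bind that quickly, greatly exceeding articular or progenitor-based expectations. Use 0.55 × input, here 1,650, and report it as attachment.

After culture, bound cells resemble unbound and unsorted cells in growth and standard stem cell markers, without proven matrix gains over unsorted cells. Before scaling up, collect the washes and compare all three populations, including collagen expression and multipotency, since collagen results and unbound cells' potency are contested. Experience varies between laboratories, so verify this with several donors.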